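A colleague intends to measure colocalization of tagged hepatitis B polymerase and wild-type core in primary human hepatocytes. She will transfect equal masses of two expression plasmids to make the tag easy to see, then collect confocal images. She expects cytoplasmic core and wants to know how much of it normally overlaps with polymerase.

The plan needs a core-only baseline, since wild-type core can be nuclear in Huh7 cells and mouse liver. Excess polymerase plasmid also reportedly lessens nuclear accumulation with Huh7 mutant replicons. Whether her hepatocytes and vectors behave similarly needs testing.

She should hold core plasmid constant and compare no polymerase, less than one-fifth of its mass, and her intended dose, balancing with empty vector. Coded samples need matched timing, antibody and core levels. She should measure overlap at a detectable dose that preserves the core-only distribution, lowering it if nuclear core declines.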